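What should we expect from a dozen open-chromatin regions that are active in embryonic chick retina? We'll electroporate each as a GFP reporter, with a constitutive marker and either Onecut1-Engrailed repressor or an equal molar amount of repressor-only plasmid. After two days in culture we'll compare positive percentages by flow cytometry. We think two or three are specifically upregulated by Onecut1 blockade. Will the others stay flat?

One might worry about the repressor domain having effects of its own, but your matched repressor-only arm addresses that.

What remains is the assumption that non-targets will ignore a change to a major developmental regulator. Disturbing such a regulator can have consequences throughout the cell, and those are missing from a control that leaves it undisturbed. They end up counted in every treated-to-control ratio.

So expect many of your regions, though not necessarily all, to rise about 2- to 4-fold. This fusion does that even to unrelated enhancers, perhaps by activating them nonspecifically or by increasing differentiation. Strong specific responders may reach tenfold or more, but if you count every significant increase, your two or three could become eight or nine, most of them unjustified.

Find out where the background lies in your own hands. Add one or more enhancers from an unrelated retinal cell type, such as bipolar cells, in the same backbone and with countable signal on harvest day. An empty reporter won't reliably show the rise, as it can stay under 0.1% positive in both arms. Give the references both effectors, with about four retinas per condition in two separate experiments. Then divide each region's fold change by the reference's, and reserve "specifically upregulated" for significant increases where the result is clearly greater than 1 in both.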